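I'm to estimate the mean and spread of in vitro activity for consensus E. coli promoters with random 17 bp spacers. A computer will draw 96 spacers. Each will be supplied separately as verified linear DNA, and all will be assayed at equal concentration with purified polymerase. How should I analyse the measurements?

Unequal template input would be the first worry, but concentrations are matched. I am letting a sample represent a huge sequence pool, though, which fails if sequence governs who gets sampled. Plant transposon junctions go missing from pooled PCR data that way, probably through uneven amplification and alignment. Cloned promoters of this design can mostly vanish before colonies form, even with weak translation, leaving dampened survivors and a false ceiling.

That requires a step at which variants can drop out. Mine are chosen by computer and every one is measured, with no host to keep alive. Low-activity and promoterless cloning controls would have no loss to detect. I'll treat the 96 as an ordinary random sample, plot the distribution, and report the mean, its confidence interval and the standard deviation.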